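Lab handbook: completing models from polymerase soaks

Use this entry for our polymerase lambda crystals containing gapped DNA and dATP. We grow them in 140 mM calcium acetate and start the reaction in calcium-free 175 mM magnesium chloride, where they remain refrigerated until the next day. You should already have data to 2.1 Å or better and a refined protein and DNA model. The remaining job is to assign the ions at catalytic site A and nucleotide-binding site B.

These data arise from a crystal that collects product for hours and is then frozen with whichever ions are bound at that moment. Abundant product can therefore coexist with a site A that is roughly 70-80% calcium, even after B has become all magnesium.

1. Build A as 0.7 calcium plus 0.3 magnesium first, because assuming complete washout can miss the main occupant.

2. Refine both occupancies with their sum at or below one. Keep B-factors near those of neighboring ligand atoms, since a low B-factor can disguise extra electrons.

3. Fit B and the product fraction separately, because neither reports exchange at A.

4. Rerun from different proportions. The suggested ratio comes from little evidence, and other conditions may allow full exchange.

5. Examine an anomalous map, where calcium far outweighs magnesium or sodium. An absent peak matters only if phosphorus or sulfur is visible.

6. Avoid assigning sodium from distances alone, since calcium also gives 2.3-2.5 Å.

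7. Record approximate occupancies. Accept a light ion if there is no surplus scattering, because retention is not guaranteed.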